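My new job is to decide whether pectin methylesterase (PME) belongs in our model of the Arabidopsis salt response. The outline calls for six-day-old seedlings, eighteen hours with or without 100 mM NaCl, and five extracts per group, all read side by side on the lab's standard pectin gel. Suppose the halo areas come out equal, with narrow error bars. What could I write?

The two groups would differ while alive, but by the time I measure anything, their enzymes will be sitting in the same mixture. Activity in a tissue depends both on how much enzyme it holds and on how strongly local conditions drive it. Grinding and diluting preserves the first and discards the second. Since salt is itself a local condition in the wall, equal halos would let me write only that extractable activity is unchanged. Narrow error bars wouldn't widen that claim, and dropping PME from the model could discard a real response.

Indeed, equal halos are what I should expect, as salt probably boosts the PME these seedlings already have without adding more. I need two further measurements. After extracting in 500 mM KCl rather than NaCl, I'll try every extract on plain gel and on gel with 100 mM NaCl added. I'll also blot seedling wall pectin with 2F4 to detect de-esterification, including plants given salt together with the PME inhibitor EGCG. If salted gels give bigger halos, and salt raises a wall signal that EGCG reduces, I can write that the evidence supports activation of existing PME, though inside the plant that remains an inference.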